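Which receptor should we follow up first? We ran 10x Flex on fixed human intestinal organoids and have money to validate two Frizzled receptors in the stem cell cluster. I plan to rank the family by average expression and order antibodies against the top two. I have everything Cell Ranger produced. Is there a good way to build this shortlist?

The usual approach is to rank the gene totals, but that ranks probe performance along with expression. Flex adds up about three probe pairs per gene, and one can outcount another by over a hundred times. A receptor carried by a single probe could look threefold lower than an equally abundant one with three good probes, which is enough to change your order.

Before buying anything, load the raw probe-by-barcode matrix and subset it to called cells. Get every probe's mean across all conditions, counting zeros, and divide by the largest mean within its gene. Remove probes scoring under 0.2. Ending up with just one or two is ordinary. Average the survivors in each cell, normalize, and rank again.

Check that each leading probe marks the cell types you expect, since a strong signal can be off-target, and that no discarded probe is informative in your stem cells. Ignore ratios for barely detected receptors.

This adjustment has not been shown to be more accurate, so favor candidates that stay near the top with default sums and with cutoffs of 0.1 and 0.3.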